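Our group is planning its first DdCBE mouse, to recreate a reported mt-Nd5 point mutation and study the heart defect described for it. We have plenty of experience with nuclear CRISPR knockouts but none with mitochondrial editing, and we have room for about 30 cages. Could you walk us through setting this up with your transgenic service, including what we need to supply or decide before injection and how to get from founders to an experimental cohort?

Start by sending us the exact mutation, paper, strain and heteroplasmy needed for the heart defect. DdCBE makes C-to-T changes, preferably after a T, so editability and bystanders come first. Arrange animal approval while screening several editor pairs in mouse cells.

The best pair is then injected as mRNA into zygotes. If the original was a mouse, use egg donors with matching mtDNA as a precaution, since otherwise harmless variants might alter the phenotype and backcrossing to males cannot change them. Allow roughly a year to reach a cohort.

Measure founder heteroplasmy by deep sequencing ear biopsies, and check the whole mtDNA for off-target edits. Only females transmit, so breed three to five with wild-type males. Unlike nuclear alleles, mutation load varies widely between littermates, so measure every pup.

Keep two independent maternal lines, allowing about ten cages for breeding and twenty for cohorts. Use echocardiography on F2 or later animals, with matched wild-type and low-load controls, and confirm heteroplasmy in the heart afterwards.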